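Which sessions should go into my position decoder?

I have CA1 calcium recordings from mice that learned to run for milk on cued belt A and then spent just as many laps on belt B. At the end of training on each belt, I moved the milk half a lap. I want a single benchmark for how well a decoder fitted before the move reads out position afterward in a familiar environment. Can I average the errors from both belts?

Keep them apart. Belt B remains the second environment however familiar it gets. When the task carries over, its place cells can become mainly tied to the goal and stay that way after matched practice. Your decoder would then tend to miss by half a lap on B, and the average would describe neither belt.

You already have the essential comparison, provided A was tested before the mice ever saw B. For each mouse and belt, build population vectors by position bin before and after the move. Correlate them at the same belt positions, then again after rotating the later maps by half a lap to align the rewards. If reward alignment gains an advantage on B despite equal laps, novelty is a poor explanation. Report decoding errors in both coordinate frames for each belt.

Before attributing a difference to order, add mice trained on B first and mice given repeated moves on A alone.

You may find little difference. The lasting bias has only narrow support, and findings vary among labs for reasons still unclear. Virtual tracks can retain substantial spatial coding, so run the check on your recordings.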